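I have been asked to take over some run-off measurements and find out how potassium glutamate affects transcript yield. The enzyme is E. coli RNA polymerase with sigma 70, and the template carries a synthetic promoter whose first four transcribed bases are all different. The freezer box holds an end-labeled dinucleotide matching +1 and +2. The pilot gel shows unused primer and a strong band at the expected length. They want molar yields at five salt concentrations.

Ordinarily I would just prime with the dinucleotide, and the weakness of that habit is that two bases can lose their register on a repeat. I know this matters at the human mitochondrial light-strand promoter, where the RNA begins with three of a kind. There the dimer slips or makes a dead end, and the seemingly anchored +2 to +4 trimer works poorly. For that system I would order the 5′-phosphorylated +1 to +3 homopolymer.

Does any of that carry over? My first four bases all differ, so sliding the dimer by one position destroys its pairing. There is no run to slip along. Dinucleotide priming is also routine for this bacterial enzyme, and the pilot already shows productive extension. I will use what is in the box.

I will keep primer in excess, choose a time when product is still accumulating linearly at every salt concentration, and stop the gel before the free primer runs off. For each lane, the proportion of counts in the run-off band multiplied by the input primer concentration gives the primed yield they need.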